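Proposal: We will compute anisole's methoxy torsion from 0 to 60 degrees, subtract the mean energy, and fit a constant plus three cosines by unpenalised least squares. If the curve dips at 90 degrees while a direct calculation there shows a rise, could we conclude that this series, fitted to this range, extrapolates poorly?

Review: A chosen baseline precedes an extrapolation here, and a wrongly imposed baseline can distort whatever is fitted around it. In fluorescence-guided surgery, forbidding a rising background pushes leaked lamp light into the tumour marker estimate. Likewise, in body-ordered potentials such as the atomic cluster expansion, mean-centring can turn an unsampled barrier into a drop, probably because it pins separated atoms at the molecule's energy. Those models need isolated-atom references.

Such distortion requires a baseline that the fit cannot freely undo. Your constant is fitted without penalty, so it absorbs any shift exactly, leaving every cosine coefficient unchanged. The conclusion would stand. Subtract the mean and fit as proposed.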